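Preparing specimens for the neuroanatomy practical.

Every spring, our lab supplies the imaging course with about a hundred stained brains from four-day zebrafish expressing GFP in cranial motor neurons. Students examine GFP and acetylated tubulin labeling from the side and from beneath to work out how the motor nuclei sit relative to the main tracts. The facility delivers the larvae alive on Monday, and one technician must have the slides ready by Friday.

Free the brains together, because dissecting this many after paraformaldehyde takes over eight hours.

1. Put anesthetized larvae in 2% trichloroacetic acid (TCA) in PBST (PBS plus 1% Triton X-100) overnight at 4°C. Do not substitute paraformaldehyde, whose cross-links probably hinder digestion.
2. Rinse away the acid with PBST, then loosen connective tissue by rocking for 10–20 minutes in 1 mg/mL collagenase in PBS. Run a handful ahead and count whole brains, since recovery is uncertain.
3. When bodies start crumbling, or 20 minutes pass, rinse repeatedly with PBST to protect the brains.
4. Swirl gently in a dish, which shakes the brains loose for collection.
5. Block, then stain with both primaries at 1:1,000 and secondaries at 1:500, each overnight at 4°C with washes between. Always include anti-GFP, since acid fixation compromises native fluorescence.
6. Mount in PBS and inspect the tracts, because breaks suggest damage.

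Both markers label well this way. Exercises using bright-field anatomy or TCA-sensitive antigens need conventionally dissected specimens, as TCA preserves these poorly.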